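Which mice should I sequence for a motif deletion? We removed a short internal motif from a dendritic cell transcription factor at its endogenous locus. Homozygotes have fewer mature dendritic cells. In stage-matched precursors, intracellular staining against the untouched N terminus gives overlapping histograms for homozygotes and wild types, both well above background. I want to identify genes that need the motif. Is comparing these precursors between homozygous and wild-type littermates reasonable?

Yes, go ahead with that comparison. Homozygotes can mislead when a deletion raises the factor's abundance, for example by weakening repression of its own gene. A two- or threefold surplus can then hide part of the defect, which calls for placing the deletion over a null allele. Your antibody recognizes a retained region and shows equal protein at the same stage, so there is no surplus to correct. Sort those precursors from replicate homozygous and wild-type littermates and run your usual differential expression analysis.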